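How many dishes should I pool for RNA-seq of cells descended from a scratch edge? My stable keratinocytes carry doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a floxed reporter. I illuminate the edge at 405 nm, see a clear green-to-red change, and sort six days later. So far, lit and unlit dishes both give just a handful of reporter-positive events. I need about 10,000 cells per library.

You cannot size this yet. With lit and unlit dishes alike, pooling would collect background cells from anywhere in the dish. The colour change only shows photoconversion, and Cre caged on both sides can photoconvert without recombining.

Check the reporter with constitutive Cre. If it responds, rebuild as **Cre-PhoCl-ERT2-ERT2**, keeping Cre complete and its N-terminus free, with about seven glycine-serine linker residues between the ERT2s. You retain two anchors but need just one cleavage. Why flanking fails is unsettled, and evidence across cell types is sparse, so pilot the replacement.

Favour low expressers, sorted before reporter delivery. Try 2-10 nM doxycycline for 24 hours, wash, and promptly give three 30-second pulses at 0.5 mW/mm², four hours apart. On day six, compare untreated, light-only, doxycycline-only and combined treatment. Subtract the untreated fraction from the last two, then divide combined by doxycycline-only. Choose a high ratio with usable yield.

Only then divide 10,000 by the positives recovered per dish. Harvest near the scratch, since leak across a large unlit area can swamp your edge cells.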